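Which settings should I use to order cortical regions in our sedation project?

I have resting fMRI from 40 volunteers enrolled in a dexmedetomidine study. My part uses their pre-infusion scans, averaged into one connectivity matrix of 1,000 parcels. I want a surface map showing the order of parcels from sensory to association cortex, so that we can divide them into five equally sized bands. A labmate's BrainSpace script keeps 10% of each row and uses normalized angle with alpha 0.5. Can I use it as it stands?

Yes, those settings suit this job.

They become a concern when you compare gradient range, the maximum minus the minimum, between brain states on an atlas of roughly 80 regions. Each row then keeps only about eight connections, and the analysis can miss a contraction that a cosine kernel or 50–90% density would reveal. Such a comparison needs a planned set of kernels and densities.

You have a single pre-infusion matrix and want only the order of its parcels. There is no difference between states to lose, and stretching or shrinking the axis would leave your bands unchanged. Each of your rows also keeps about 100 connections. The limited evidence for cosine in range comparisons does not establish that it makes better maps of finely parcellated human cortex.

You can proceed in the ordinary way.

1. Check the matrix for missing values and parcels with poor signal, and confirm that its order matches your surface labels.
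2. Fit a diffusion map embedding with the normalized angle kernel, sparsity 0.9 and alpha 0.5. Fix the random seed for reproducibility.
3. Inspect the eigenvalues and plot the first few gradients on the surface. Identify the one running from sensory and motor cortex to association cortex, which is usually the first in adults.
4. Orient that gradient so that association cortex has high values. Its sign is arbitrary, so flipping it is harmless.
5. Rank the parcels and split them into five bands of 200.
6. Report the atlas, software version and settings alongside the map.

When you describe the bands, explain that they are convenient divisions of a continuous axis, since parcels on either side of a boundary may have nearly identical scores.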